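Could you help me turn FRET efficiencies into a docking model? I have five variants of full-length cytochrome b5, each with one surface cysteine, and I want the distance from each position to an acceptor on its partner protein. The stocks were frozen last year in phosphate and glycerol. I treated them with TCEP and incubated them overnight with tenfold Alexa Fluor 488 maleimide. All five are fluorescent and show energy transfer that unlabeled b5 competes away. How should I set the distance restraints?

Each restraint assumes that the donor is on the chosen cysteine, so establish that first. Stored b5 variants can form disulfide dimers that resist TCEP, and overnight exposure to excess maleimide labels lysines and the amino terminus. Such probes can still bind and be competed away, but their distances would refer to the wrong positions.

1. Run untreated and reduced samples of every stock on nonreducing SDS-PAGE, and look for material at twice the monomer mass. Try 10 mM DTT for 30 minutes at room temperature, varying concentration and time if dimer persists. Keep TCEP only where the gel shows that it works. The resistance is unexplained and the evidence is narrow, so test all five.
2. Run your existing probes with and without DTT too. A fluorescent dimer that DTT splits carries dye somewhere other than the cysteine.
3. Reduce fresh batches under conditions that give essentially all monomer.
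4. Desalt thoroughly, since leftover DTT consumes maleimide, and label at once.
5. Use fivefold dye for two hours at room temperature near pH 7.4, then remove free dye. Cysteine-free b5 handled in parallel should remain nearly unlabeled. If incorporation is low, revisit reduction and desalting without adding dye or time.
6. Calculate dye concentration as the heme-corrected absorbance at 493 nm divided by the product of 72,000 M⁻¹ cm⁻¹ and the path length in centimeters. Expect about one dye per protein.
7. Digest each probe with trypsin and locate the dye by tandem mass spectrometry, because intact mass only counts dyes. For the C5 maleimide, search for +698.099 Da and the hydrolyzed adduct at +716.110 Da on cysteine, lysine and the amino terminus. Accept probes with dye only on the cysteine.

Then repeat the FRET measurements with the accepted probes and build your restraints from those values, allowing for the flexible dye linkers.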